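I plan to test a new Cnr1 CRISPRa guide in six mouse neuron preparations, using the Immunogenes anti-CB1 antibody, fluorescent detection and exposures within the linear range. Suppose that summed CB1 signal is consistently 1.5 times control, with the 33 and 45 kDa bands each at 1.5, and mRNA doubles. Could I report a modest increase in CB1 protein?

You could. A modest pooled figure sometimes hides a large effect in one part, as when a fracture calculator's yes-or-no history conceals the extra risk from multiple breaks. But this requires the parts to differ.

With your antibody they sometimes do. Activation can multiply the faint 45 kDa band two- to fivefold and leave the dominant 33 kDa band alone, despite knockout validation. Reports conflict, so each lab needs to check the individual bands.

Your supposed result already includes that check. Both bands rise in the same proportion, so neither dilutes the other, and their sum represents them fairly. Report the 1.5-fold increase with its confidence interval, and note that the mRNA moved in the same direction.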